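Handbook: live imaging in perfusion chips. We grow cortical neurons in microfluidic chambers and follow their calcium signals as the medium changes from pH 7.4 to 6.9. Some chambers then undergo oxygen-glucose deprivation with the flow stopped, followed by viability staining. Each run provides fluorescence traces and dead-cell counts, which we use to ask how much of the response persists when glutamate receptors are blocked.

1. Load reservoirs with 50 µM D-AP5. Avoid DL-AP5, whose L-isomer shares with glutamate, NMDA, AMPA and aspartate the ability to enhance acid-sensing ASIC1a channels directly under mild acidity.
2. Match pH within 0.02 units after adding drugs, because small errors imitate this enhancement.
3. Run vehicle and blocker chambers with and without 100 ng/mL psalmotoxin-1, an ASIC1a inhibitor. Failed protection is otherwise ambiguous, since even suitable blockers can elevate glutamate during deprivation and increase ASIC-mediated death.
4. Assay chamber fluid for glutamate, because the supporting evidence is sparse and needs checking in chips.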